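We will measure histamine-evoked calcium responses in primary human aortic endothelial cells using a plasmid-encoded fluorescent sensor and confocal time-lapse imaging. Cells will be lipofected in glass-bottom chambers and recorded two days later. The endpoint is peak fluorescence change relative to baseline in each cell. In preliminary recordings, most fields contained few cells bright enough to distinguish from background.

Stronger illumination would add bleaching without correcting low sensor production, which probably reflects an innate response to plasmid DNA. We will suppress that response with MRT67307, a TBK1/IKKε inhibitor, at 5 µM in complete medium from the moment of lipofection. DNA will be limited to 2.5 µg per million cells. **The 4-hour rinse will be followed by fresh inhibitor**, with washout at 24 hours and imaging at 48. The expected four- to fivefold increase concerns bulk protein, so we will count usable cells with and without treatment and confirm normal histamine responses.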